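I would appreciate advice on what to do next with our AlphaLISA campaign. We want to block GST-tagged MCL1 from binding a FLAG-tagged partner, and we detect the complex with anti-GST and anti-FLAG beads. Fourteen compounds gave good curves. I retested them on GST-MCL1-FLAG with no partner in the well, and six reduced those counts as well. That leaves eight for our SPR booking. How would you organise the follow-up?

The protein in your retest still contains MCL1, so those six may include the very binders you want. GST dimerises, and some bead pairs may be bridged by associated molecules whose arrangement a ligand could change. That mechanism is unproven, but losing signal without the partner does not establish bead interference.

Keep all fourteen until you have tested GST-FLAG with no MCL1 in it. Titrate GST-MCL1-FLAG to match your primary counts, then use GST-FLAG at that same concentration with identical beads and buffer. Run dose responses in all three assays, calculating percent inhibition from the counts as 100 × (vehicle − compound) / (vehicle − background).

Discard compounds that inhibit GST-FLAG at concentrations comparable to the primary assay. Those that spare it but inhibit GST-MCL1-FLAG are candidate MCL1 binders. Put them on SPR against GST-free MCL1, alongside the hits that are flat in both controls.

Aggregation or denaturation of MCL1 could give the same pattern, so follow any binding with native co-immunoprecipitation, normalised to recovered bait, and a test of MCL1 function in cells.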